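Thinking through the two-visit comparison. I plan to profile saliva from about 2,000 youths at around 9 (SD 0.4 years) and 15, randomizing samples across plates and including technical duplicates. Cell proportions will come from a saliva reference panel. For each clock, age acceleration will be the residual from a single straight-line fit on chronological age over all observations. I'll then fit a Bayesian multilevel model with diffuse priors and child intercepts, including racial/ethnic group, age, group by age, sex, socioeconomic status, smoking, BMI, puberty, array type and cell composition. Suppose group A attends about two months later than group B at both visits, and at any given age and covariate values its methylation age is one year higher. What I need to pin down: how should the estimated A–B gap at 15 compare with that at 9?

The step worth checking is the residualisation, because group A is slightly older at each visit and the pooled line ignores group. That line can absorb a little of the group difference into its slope. Here, though, age varies mainly through the six years between visits, so a two-month offset barely tilts it. More importantly, you subtract the same linear function of age from everyone and then include age in the final model. The subtraction changes the intercept and the common age coefficient, while leaving the group and group-by-age coefficients essentially as they would be with raw methylation age. Diffuse priors preserve that equivalence. Residualising separately by group, or omitting age afterwards, would be a different matter.

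The other possibility is curvature, since clocks need not advance linearly through adolescence. Group A's later attendance could then leave a small difference that a straight line misses. Its size is roughly the two-month offset multiplied by the difference between the local and fitted slopes. Even a mismatch of 0.3 clock years per year gives only about 0.05 years at a visit, or about 0.1 years between visits if the errors have opposite signs. That is small beside a one-year gap and probably comparable to or below your uncertainty in the interaction.

You should expect the estimated A–B gap to be about one year at both 9 and 15, with a group-by-age coefficient near zero. The later attendance is handled by using each child's exact age, so it should neither add two months to the gap nor make it widen appreciably. Centre age at 9 so that the group coefficient is the baseline gap, and calculate the gap at 15 as that coefficient plus six times the interaction, taking its interval from the posterior draws.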